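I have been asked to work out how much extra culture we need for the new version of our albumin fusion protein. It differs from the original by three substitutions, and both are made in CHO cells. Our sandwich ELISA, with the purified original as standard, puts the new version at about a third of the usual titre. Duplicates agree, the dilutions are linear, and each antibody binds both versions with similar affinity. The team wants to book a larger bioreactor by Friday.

Before booking, I need the new version calibrated against itself. Those affinities never tested detection after capture, which might alter a distant epitope. Readings could be off severalfold, and a constant bias would leave the dilutions linear.

I'll purify a little of each version from our CHO process, quantify both by A280, and dilute them in spent medium on one plate. Then I'll calculate r = apparent concentration against the original / known concentration. If r is constant, I can divide the old titres by it. We scale up only if the shortfall survives.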